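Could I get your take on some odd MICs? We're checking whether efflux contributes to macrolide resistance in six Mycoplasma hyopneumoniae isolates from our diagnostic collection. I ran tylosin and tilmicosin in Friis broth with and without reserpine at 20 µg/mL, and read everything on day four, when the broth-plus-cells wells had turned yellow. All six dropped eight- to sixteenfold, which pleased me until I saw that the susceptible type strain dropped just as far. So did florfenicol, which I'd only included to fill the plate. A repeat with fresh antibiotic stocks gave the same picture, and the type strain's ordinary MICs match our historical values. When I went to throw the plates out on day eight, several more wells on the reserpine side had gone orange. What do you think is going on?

My best bet is that the reserpine is slowing growth. Although 20 µg/mL is customary for other mycoplasmas, it can inhibit M. hyopneumoniae by itself. Slower growth means less acid, so wells that would eventually turn still looked inhibited on day four, lowering every apparent MIC. That fits the late orange wells and the equal shifts with florfenicol and the type strain. Basal efflux could contribute, but these plates don't yet show that efflux explains the resistance.

Drop to 5 µg/mL, which can leave growth unchanged and still reveal macrolide efflux. Field isolates may differ in tolerance, so grow the type strain and one or two isolates without antibiotic in plain broth, matched solvent, and reserpine at 2.5, 5, 10 and 20 µg/mL. Use your usual inoculum and record the colour daily. If solvent alone delays the change, reduce it, aiming for 0.5% or less if it's DMSO. If only reserpine does, use the highest concentration that causes no delay, ideally confirmed by daily viable counts.

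You can repeat the MICs at 5 µg/mL alongside this check, with reserpine-only and solvent-only controls for every isolate. Read each side when its own antibiotic-free control changes colour. These should turn together, so lower the reserpine if its control lags. Keep recording both sides for several more days, since ordinary mycoplasma MICs also creep upwards. For that reason, I wouldn't use the day eight colours as corrected results.

If the shifts disappear, growth inhibition is the likely explanation, though a low dose may not block every pump. A reproducible drop of at least fourfold at a reserpine concentration that leaves growth alone would support efflux, and would link it to resistance if it clearly exceeded the type strain's shift.

If you can't find a usable concentration, try another inhibitor such as verapamil, with the same growth controls. I'd also sequence domain V of the 23S rRNA gene in all six now, particularly around positions 2058 and 2059 (E. coli numbering). M. hyopneumoniae has only one copy, so a single mutation could account for the resistance.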